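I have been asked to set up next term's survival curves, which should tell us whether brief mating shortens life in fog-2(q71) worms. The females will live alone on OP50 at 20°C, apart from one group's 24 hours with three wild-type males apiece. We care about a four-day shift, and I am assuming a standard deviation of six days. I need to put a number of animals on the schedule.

Most of these females never die of old age. Vulval rupture removes over half of the unmated ones, and about half of the mated ones die when eggs hatch inside them. I should count on keeping just 40–45% of either group.

My target is 16 × (6/4)² = 36 age-related deaths per group. Out of habit I would pick 40 worms, but that would leave me about 17. Dividing 36 by the expected retention gives 80–90, and failed matings will need extra animals on top.

Labs don't all see the same losses, and I have no figures for ours. I'll watch about 30 unmated and 30 mated females in parallel until the last one dies, then recalculate and round up generously.

I also need exclusion rules written beforehand and a date and cause for every loss. My curves will describe only worms spared both fates, so I'll rerun the comparison with those fates scored as deaths.

I'm pencilling in 90 per group, plus mating spares, and booking the pilot first.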